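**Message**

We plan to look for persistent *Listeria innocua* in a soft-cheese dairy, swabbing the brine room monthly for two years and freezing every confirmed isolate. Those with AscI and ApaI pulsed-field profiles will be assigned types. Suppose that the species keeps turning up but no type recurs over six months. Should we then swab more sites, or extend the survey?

**Reply**

I would first look at who was allowed into the analysis. You require success in two tests, and if one kind of genuine case always fails the second, further sampling just feeds it into the same filter. Protein biochemists meet this when they require two partners each to capture the other: real members of a complex often work in only one direction, and get struck off.

Your vulnerable test is ApaI. Whole *L. innocua* clones, dominant residents among them, can be untypeable with it while giving good AscI patterns. You could report only passing strains with a resident sitting in your freezer.

So begin by reclustering on AscI alone, restoring the excluded isolates. Repeat their ApaI digests once, using fresh plugs and a control known to cut. If the control fails, fix the run. If it works and the plugs digest with AscI, stop after the second failure and add "ApaI non-typeable" to their pulsotypes. Then apply your six-month threshold again before ordering more swabs.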